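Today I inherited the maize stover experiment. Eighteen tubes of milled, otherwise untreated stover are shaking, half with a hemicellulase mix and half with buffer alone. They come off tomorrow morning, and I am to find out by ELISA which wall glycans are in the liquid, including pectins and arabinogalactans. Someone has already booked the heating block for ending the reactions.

That block could cost me much of my arabinogalactan and rhamnogalacturonan-I signal. In raw stover these glycans are probably tied to proteins that precipitate when hot, and my buffer controls would lose them too, so nothing would look wrong. Instead I'll ice the tubes for 5 minutes, spin and filter them cold, and freeze aliquots at −80 °C. I can't predict the loss in our buffer, so I'll split the controls before spinning and heat half of each. Heat is acceptable only for antibodies where the halves agree within replicate scatter.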